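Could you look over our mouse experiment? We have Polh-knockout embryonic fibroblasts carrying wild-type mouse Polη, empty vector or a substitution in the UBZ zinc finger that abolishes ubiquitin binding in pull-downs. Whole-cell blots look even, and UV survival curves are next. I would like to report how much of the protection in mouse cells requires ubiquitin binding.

Add a nuclear-targeted truncation lacking the UBZ, aligned to human residues 1–511, and confirm that it retains polymerase activity. Human UBZ point mutants can accumulate poorly on chromatin and protect far less than this fragment, exaggerating the binding requirement. Mouse Polη needs its own check.

Include a full-length control mutated in the PCNA-binding motif you delete, and test redundancy by disabling every such motif in both backgrounds. Blot chromatin fractions before and after UV. If your substitution shows reduced loading and poorer survival than the truncation, estimate the contribution from the truncation versus that control.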